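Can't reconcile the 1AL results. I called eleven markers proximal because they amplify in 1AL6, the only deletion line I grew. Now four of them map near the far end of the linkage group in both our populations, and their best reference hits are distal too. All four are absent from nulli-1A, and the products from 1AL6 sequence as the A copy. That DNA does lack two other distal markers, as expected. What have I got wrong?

You treated amplification in 1AL6 as proof of a proximal position, but this line can retain distal sequence. Its nominal breakpoint is at fraction length 0.56, yet it carries some markers missing from 1AL3, which breaks at 0.61. PCR detects them wherever they survive, possibly on another chromosome, though that is unconfirmed.

With two maps and the reference agreeing, I would accept the four as distal. Your controls make homoeologue amplification unlikely, and the two missing markers argue against contamination with normal wheat. Those two are still distal, but don't treat them as a contiguous sub-bin, since this line's losses appear scattered.

Next, run all thirteen on 1AL1 (0.17) and 1AL3. Include Chinese Spring, nulli-1A and ditelosomic 1AS, with an internal control in each reaction. Check that losses are nested, so anything missing from 1AL3 is also missing from 1AL1, then assign bins:

- Present in both: centromere to 0.17.
- Present in 1AL3 only: 0.17 to 0.61.
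- Absent from both: 0.61 to 1.00, where I expect your four.

Compare with your maps and reference order, expecting only broad agreement because fraction lengths do not translate directly into genetic distance. If the pattern remains unclear, check for mislabelling with freshly sourced 1AL6, though it may behave the same way. More markers on single plants, or low-coverage sequencing, will show which segments yours retains.

Until then, record the other seven as "1AL, bin unresolved" (just "1A" if the arm is unconfirmed) and keep them as candidates for distal targets.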